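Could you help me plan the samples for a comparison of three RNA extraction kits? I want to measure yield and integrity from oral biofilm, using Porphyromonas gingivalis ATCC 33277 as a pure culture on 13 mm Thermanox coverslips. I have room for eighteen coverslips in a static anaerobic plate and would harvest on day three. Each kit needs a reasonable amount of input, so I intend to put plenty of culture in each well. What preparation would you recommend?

Change the inoculum before anything else, and use a final A600 of 0.01. In your system, a generous dose of cells can diminish the biofilm or stop it forming, which could leave all three kits with little to extract. I suggest 0.01 because it works, without claiming that it gives the greatest possible biomass.

Give a 48-hour culture one PBS wash, then dilute it into pre-reduced brain heart infusion supplemented with hemin and menadione. The volume of suspension you need is 0.01 times the final volume, divided by the suspension's A600. Grow the coverslips anaerobically for 72 hours, swapping roughly three-quarters of the medium each day, and rinse gently once with PBS before extraction.

If you have already tried your denser preparation and found it sparse, run both densities in replicate from the same culture, with identical handling. Stain those coverslips with crystal violet and subtract a medium-only control. Clearly weaker staining from the dense start would show that the effect is at work in your plates.

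For the kit comparison itself, seed all eighteen at 0.01.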